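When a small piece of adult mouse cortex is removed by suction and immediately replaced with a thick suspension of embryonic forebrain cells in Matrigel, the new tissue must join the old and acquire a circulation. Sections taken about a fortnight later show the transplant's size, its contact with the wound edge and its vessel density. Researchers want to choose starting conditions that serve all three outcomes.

Mixing one part Matrigel with n parts medium divides its protein concentration by n + 1. Standard firmness advice implies n of about 2 or less. Yet n = 2 or 3 tends to leave inconsistent transplants with incomplete contact, which pushes n upward. At n = 5, transplants are smaller, though perhaps richer in vessels. Therefore begin at n = 4, which sets in the cavity despite containing only around 2 mg/mL. These bounds are tentative and not shared by every laboratory, so check all three outcomes at n = 3, 4 and 5.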